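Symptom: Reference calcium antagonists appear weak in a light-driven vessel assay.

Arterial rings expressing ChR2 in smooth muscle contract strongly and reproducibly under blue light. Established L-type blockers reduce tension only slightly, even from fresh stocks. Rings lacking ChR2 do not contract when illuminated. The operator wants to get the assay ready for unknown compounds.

Likely cause: The light is too strong. ChR2 appears to admit enough calcium at high intensity to sustain force without L-type channels, so adding more blocker will not help. It also conducts protons and can alkalinize cells. Opsin-free controls miss both effects.

Check: Confirm that 1 µM nifedipine nearly abolishes KCl contraction. With and without it, measure tension after seven-minute exposures spanning 0.01 to 7 mW/mm² at the tissue, spaced closely below 0.2. A curve that shifts rightward while keeping its maximum supports this diagnosis, although it does not prove the calcium route.

Remedy: Fit both curves with T = Tmax/[1 + (EL50/I)^s], where EL50 is the half-maximal value of intensity I and s is slope. Operate below the highest intensity at which blocked tension is no more than 5% of control, and accept the smaller signal. Going above 0.1 mW/mm² requires evidence of stable intracellular pH.

Prevention: Include nifedipine in every run. Recalibrate whenever the vessel type, mouse line or rig changes.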